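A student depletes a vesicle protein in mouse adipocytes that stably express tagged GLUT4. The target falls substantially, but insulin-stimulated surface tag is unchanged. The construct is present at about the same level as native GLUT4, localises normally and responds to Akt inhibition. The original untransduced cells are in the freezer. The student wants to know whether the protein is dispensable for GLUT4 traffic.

Question 1. Which experiment must come before that conclusion?

Repeat the knockdown in the untransduced cells and measure their own GLUT4. Normal expression, location and drug sensitivity do not guarantee that a reporter detects gene depletion, and it may miss most real effects. For now, the student knows only that the tag was unaffected. Appeals to redundancy or leftover protein are premature.

Question 2. How can the student find out whether the reporter is fit for further knockdowns?

Run about ten regulators, among them Rab10, Stx16, Trarg1, Stx6 and Vps45, through both differentiated lines in parallel, with non-targeting controls, and verify matching depletion. Akt1/2 and Tbc1d4 make unreliable benchmarks. Give 20 minutes of insulin at 0, 0.5–1 and 100 nM in medium buffered with bicarbonate.

Label live parental cells with LM048 in the cold without glucose, and fix afterwards, because the antibody depends on conformation and binds nonspecifically inside permeabilised cells. Insulin should raise staining roughly fivefold, and GLUT4 siRNA should lower it. Label the surface tag in the reporter line and surface transferrin receptor in both. Record total GLUT4 as well, to distinguish protein loss from altered traffic.

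Calculate response = knockdown signal / non-targeting signal for every line, cargo and dose. Then fit reporter-line response = intercept + slope × parental response across the panel.

Question 3. How should the fits be read?

The reporter passes if its slope approaches one and the points scatter no more than replicates predict. Transferrin receptor is endogenous in both lines, so it shows whether they respond alike to knockdown. Agreement for the receptor with a flat GLUT4 fit points to the reporter, and no correction factor will repair that. If neither agrees, check transfection and noise. The problem is documented for only one construct and its cause is unresolved, so this line could pass or fail.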